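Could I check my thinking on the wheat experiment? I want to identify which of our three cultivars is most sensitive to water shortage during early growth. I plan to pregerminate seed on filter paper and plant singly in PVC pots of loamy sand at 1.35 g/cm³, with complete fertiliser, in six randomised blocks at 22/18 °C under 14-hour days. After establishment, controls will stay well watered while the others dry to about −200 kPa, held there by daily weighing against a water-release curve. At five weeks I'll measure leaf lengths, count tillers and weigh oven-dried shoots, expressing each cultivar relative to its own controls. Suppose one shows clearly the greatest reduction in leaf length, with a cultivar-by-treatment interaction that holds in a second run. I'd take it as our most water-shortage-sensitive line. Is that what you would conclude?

Leaf length reflects everything that limits cell division and expansion, including water supply, nutrition and signals from roots meeting resistance. The question is therefore what else changes when this soil dries to −200 kPa.

Inherent differences in stature are largely handled by expressing each cultivar against its own controls. Unequal water use could expose larger plants to harsher conditions, but daily weighing limits that drift. Drying also slows nutrient delivery, although complete fertiliser makes this a less likely explanation. Leaf length alone could misrepresent overall growth, but the planned tiller counts and shoot weights will show whether it does.

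Soil strength is harder to dismiss. As soil dries, suction pulls particles together and increases the resistance to root penetration. Impeded wheat roots can reduce leaf elongation, tillering and shoot mass even when water is plentiful, and cultivars can differ in that response. Loamy sand at 1.35 g/cm³ is fairly loose, which reduces the concern, but its strength at −200 kPa depends on its fine particles and cannot be read from density alone. If all three cultivars tolerated water shortage equally, while one responded more strongly to hard soil, the same interaction could appear. A second run would reproduce it, and all three shoot measurements could agree. That distinction matters if the line is later used to study water relations or grown in soil that hardens differently.

The supported reading is that this cultivar's leaf growth is the most sensitive to drying of this soil. Attributing that specifically to water shortage carries a real risk, although its size is uncertain. One addition is warranted before doing so: include a well-watered, adequately aerated treatment packed to approach the penetrometer resistance measured in the dry pots. If the same cultivar is disproportionately stunted there, mechanical resistance probably contributes to the ranking. If it is not, or if the dry pots prove to offer little resistance, the water-shortage interpretation can be held with reasonable confidence.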